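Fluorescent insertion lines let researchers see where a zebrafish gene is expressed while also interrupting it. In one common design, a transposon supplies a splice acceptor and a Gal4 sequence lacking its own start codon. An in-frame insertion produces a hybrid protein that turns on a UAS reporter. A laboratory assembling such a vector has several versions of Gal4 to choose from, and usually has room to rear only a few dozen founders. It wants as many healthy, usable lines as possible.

The activation domain can decide whether the screen yields anything. Attenuated Gal4-FF is tempting because Gal4-VP16 is toxic when overexpressed. Trap fusions, however, are made at endogenous levels, and overt toxicity has not been apparent even in bright Gal4-VP16 lines. Gal4-FF fusions are probably often too weak to detect, so a small screen may recover nothing. Gal4-VP16 is therefore the standard choice.

Any weaker candidate should be tested beside it before fish are reared. Inject about 25 pg of each plasmid with and without 25 pg of transposase mRNA, and image at three days under identical settings. A good vector is dark without transposase. With transposase, it labels cells in nearly every embryo and gives strong or widespread signal in 20–30%. Redesign a dim vector instead of enlarging the screen.

Rear the brightest 20–30%, allowing roughly seven founders per Gal4-VP16 line, and confirm traps with a UAS tester of another color.

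This advice rests on one backbone, so the local comparison matters. It does not concern Gal4-FF with its own start codon, which works well.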